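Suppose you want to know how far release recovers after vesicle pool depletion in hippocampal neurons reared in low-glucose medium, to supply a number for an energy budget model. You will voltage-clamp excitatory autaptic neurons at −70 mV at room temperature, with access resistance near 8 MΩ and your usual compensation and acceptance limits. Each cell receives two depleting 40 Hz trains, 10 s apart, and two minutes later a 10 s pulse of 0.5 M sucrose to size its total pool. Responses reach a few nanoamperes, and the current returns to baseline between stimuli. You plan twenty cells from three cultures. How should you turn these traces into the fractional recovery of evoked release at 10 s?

Each cell gives me a rested train, a second train after 10 s, and a sucrose response. The usual measure compares the opening responses of the two trains. That treats the response following a stimulus as a fair report of release, which can fail in autapses when asynchronous release builds a standing current. Here the current returns to baseline between stimuli, so I can measure each response separately without having to apportion a tonic component.

The sucrose pulse looks like an attractive denominator, but it draws on vesicles by a calcium-independent route and needn't sample the same pool as action potentials. Dividing by it could make a fully recovered synapse look depleted. Back-extrapolating cumulative release would instead require assumptions about refilling during the train, which low glucose might alter. Whole-train charge includes that refilling too, so its ratio would be well above zero even without any rest.

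Could the clamp distort the comparison? Three nanoamperes across 8 MΩ would cost 24 mV uncompensated, but typical compensation leaves about 5 to 7 mV. Much of that error cancels between similarly sized responses in one cell, so I expect only a small upward bias. Receptor desensitization should have cleared by 10 s. Lingering augmentation may raise release probability, but that is a real part of evoked release at that moment. It only prevents me from calling the result the fraction of vesicles replaced.

I would blank the stimulus artifact and action current, then integrate each EPSC from its local baseline over the same window within the 25 ms interval. The depleted level is the mean charge of the last five responses in train one. I would subtract it from the first response of each train, then divide the second train's corrected value by the first's, leaving sucrose out of the calculation. I'd average these per-cell fractions and report the uncertainty with cells grouped by culture. My one check would be that recovery doesn't climb with initial current multiplied by residual access resistance. I'm fairly confident this gives the model a sound figure for evoked recovery at 10 s at room temperature.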